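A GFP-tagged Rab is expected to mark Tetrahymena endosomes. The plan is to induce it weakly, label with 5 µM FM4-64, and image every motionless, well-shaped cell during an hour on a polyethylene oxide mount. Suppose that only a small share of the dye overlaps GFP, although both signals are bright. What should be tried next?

Before changing the construct, consider that the cells are measured while subjected to something unnatural. Living systems adjust quickly to handling, and a low reading may describe the adjustment. A sensor for the signalling protein TC10, nearly fully active in attached human cells, reads as inactive once they are lifted with trypsin.

Here the handling is prolonged immobilization. Mounted Tetrahymena can develop apparent multivesicular phagosomes, possibly through stress, more often as the slide ages and especially in polyethylene oxide. These accumulate FM4-64. If they lack the Rab and hold a fraction f of the dye, the score is multiplied by 1 − f, and a true endosomal marker might be dismissed.

Repeat with frequent fresh mounts and image early, since endosomal Rabs colocalize within ten minutes. Decide the exclusion rule beforehand. Viewing only the dye, check each cell throughout for phagosome-sized bodies containing smaller vesicles, distinguishing them from ordinary food vacuoles and posterior endosome clumps. Capture and score only cells with few or none.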